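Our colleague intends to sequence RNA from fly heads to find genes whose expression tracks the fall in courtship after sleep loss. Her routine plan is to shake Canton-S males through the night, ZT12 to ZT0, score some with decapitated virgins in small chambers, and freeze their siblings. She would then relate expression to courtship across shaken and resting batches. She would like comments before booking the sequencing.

Courtship scores from shaken males reflect the schedule that produced them. They stay near normal after ZT12-ZT0, fall after ZT16-ZT4, and drop severely after 16 hours. Her batches would therefore offer little behavioral decline for expression to track.

She should shake during ZT12-ZT4 at 15 seconds per minute. Alongside resting males, she needs a group given equal total shaking during ZT20-ZT4 at 30 seconds per minute. She should score and freeze all groups about 30 minutes after ZT4, then prioritize genes that distinguish the 16-hour males from both controls.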